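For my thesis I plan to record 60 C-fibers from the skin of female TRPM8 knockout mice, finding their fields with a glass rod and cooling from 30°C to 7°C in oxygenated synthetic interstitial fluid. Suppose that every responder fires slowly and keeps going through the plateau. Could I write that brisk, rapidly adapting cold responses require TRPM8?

Best answer: "Require" is a universal statement, which one uncommon counterexample would overturn. Uncommon things are just what a limited sample tends to leave out. Finding none in 60 only puts their share below roughly 5%.

Here the counterexample exists. These knockouts have occasional fibers that respond strongly early in cooling and then adapt. Many a mechanical sample could lack them, probably because of their rarity, even though they can be mechanosensitive. You would be declaring a surviving response abolished.

Use your 60 units to say how common responders are, and hunt for the brisk ones separately with ice, in knockouts and wild-type controls. Warm the bath to 33–35°C throughout, as 30°C is already below their usual threshold. Move the cube slowly above the corium, avoiding contact, and expect only a handful of finds from 100 or more knockout filaments. After rewarming, apply your ramp, and compare peak rate and the fraction of spikes in the plateau between the two samples.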